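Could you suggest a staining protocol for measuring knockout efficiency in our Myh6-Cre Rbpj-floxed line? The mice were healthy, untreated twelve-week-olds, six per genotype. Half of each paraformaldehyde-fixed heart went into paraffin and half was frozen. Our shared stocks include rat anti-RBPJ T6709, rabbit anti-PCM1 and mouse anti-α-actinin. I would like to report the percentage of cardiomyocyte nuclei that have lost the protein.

The choice of clone matters more than anything else here. T6709 seems to recognize RBPJ in its Notch-activated state, and healthy adult myocardium has little Notch activity. Nuclei that still contain RBPJ would score as negative, hiding the genotype difference and exaggerating deletion. Stronger detection is no dependable remedy.

1. Obtain an antibody to total RBPJ, such as rabbit monoclonal D10A4 from Cell Signaling, also sold as anti-RBPSUH.
2. Pair it with your mouse anti-α-actinin, adding wheat germ agglutinin and DAPI to assign nuclei to cells. Your PCM1 antibody is also rabbit, so it would need direct conjugation or validated sequential staining.
3. Give the paraffin sections heat retrieval at pH 9. Try the frozen material both with and without retrieval.
4. Block in 5% BSA and leave the primaries on overnight at 4°C. Begin with anti-RBPJ at 1:300, moving toward 1:2,000 if you amplify.
5. Add fluorescent or peroxidase-conjugated secondaries for one hour at room temperature.
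6. Adopt the condition that best distinguishes control from knockout myocyte nuclei. Controls should have clear nuclear and faint cytoplasmic signal, and non-myocytes should stain in both genotypes. If controls are blank, confirm the clone before adjusting detection.
7. Score myocyte nuclei and calculate protein loss as 1 − (positive fraction in knockouts ÷ positive fraction in controls). Multiply by 100 for your percentage.

The evidence for this difference between clones is qualitative and comes mostly from chromogenic staining of mouse heart. Its molecular basis is unsettled, and other labs report mixed results. Compare both antibodies on neighboring control sections yourself, and give fluorescence on cryosections a separate pilot.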